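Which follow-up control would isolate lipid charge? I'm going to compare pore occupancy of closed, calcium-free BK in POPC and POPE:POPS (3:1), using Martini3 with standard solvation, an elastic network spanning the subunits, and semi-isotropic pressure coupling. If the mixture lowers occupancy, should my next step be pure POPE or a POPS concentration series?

Best answer: Both follow-ups would inherit the same constrained protein. If constraints keep a model in the wrong state, further controls merely explain an effect in that state.

Here the pore can stay flooded, possibly because the network prevents the rearrangements that accompany drying in atomistic runs. A wet pore admits a few headgroups, and fewer in your mixture. On the limited evidence available, a dry one admits much more lipid, about equally from both membranes. You could end up explaining a difference that the fully closed channel doesn't have.

First run both membranes with water excluded as well. Clear the cavity and keep water beads out with a repulsive sphere of about 1.1 nm radius. Use backbone restraints near 1 kJ/mol/nm² throughout, and verify hydration by counting water. State the composition effect for each condition, then add pure POPE, wet and dry, before attributing any of it to charge.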